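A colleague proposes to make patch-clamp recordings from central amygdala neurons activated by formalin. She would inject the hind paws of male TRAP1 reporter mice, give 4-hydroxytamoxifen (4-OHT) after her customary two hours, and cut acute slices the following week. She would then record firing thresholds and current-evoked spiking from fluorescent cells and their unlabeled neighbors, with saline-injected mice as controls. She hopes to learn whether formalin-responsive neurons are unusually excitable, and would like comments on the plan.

Lengthen the wait before 4-OHT to five hours for both formalin and saline mice. The recording plan can stay as it is.

Her pipette will be guided by fluorescence, so the result depends on what made each cell fluorescent. With a two-hour wait, merely injecting saline into the paw increases central amygdala labeling in male TRAP1 mice. Some red cells in her formalin slices could therefore be ones that react to any injection, perhaps to the handling or the needle. She could not recognize them at the rig, and their properties would be averaged in with those of the neurons she cares about. Having a saline group would not identify them either.

After a five-hour wait, saline adds little to baseline labeling, yet formalin continues to label well above it. A red cell is then a better candidate for her question. She should expect few targets in the control slices and allow extra search time.

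She should summarize the recordings by mouse, and revise the animal schedule to read paw injection at 9:00 and 4-OHT at 14:00.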